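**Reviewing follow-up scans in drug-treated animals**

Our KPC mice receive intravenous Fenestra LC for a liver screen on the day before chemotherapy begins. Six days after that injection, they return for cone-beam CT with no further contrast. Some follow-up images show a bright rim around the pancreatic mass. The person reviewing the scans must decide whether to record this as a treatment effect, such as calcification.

Fenestra LC accumulates in spontaneous KPC tumours despite their dense stroma, and can still brighten their borders at six days.

1. Treat these scans as contrast-enhanced, because the liver dose may explain the rim.
2. Review any 24-hour images, because tumour patches can already be as bright as liver then.
3. Compare untreated mice injected on the same schedule, because evidence for this pattern is slim and it needs local confirmation.
4. Require histology before recording calcification, because iodine and mineral both look bright.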